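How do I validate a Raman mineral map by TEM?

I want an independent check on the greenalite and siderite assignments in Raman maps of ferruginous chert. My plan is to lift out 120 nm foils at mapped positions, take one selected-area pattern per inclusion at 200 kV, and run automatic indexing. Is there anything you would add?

Let the quartz spots fade under the beam before recording the pattern you index. Otherwise your software may assign host reflections and double diffraction to the inclusion. Both your minerals reportedly keep diffracting after quartz clears, though that may not hold for every chert.

Watch an unimportant inclusion first, confirming that its own reflections stay unchanged as quartz becomes a halo. For greenalite, require the 7.2 Å spacing and roughly 23 Å superlattice, plus X-ray spectra from grains spanning a foil about 70 nm thick. If that inclusion survives, use its dose at your mapped sites.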